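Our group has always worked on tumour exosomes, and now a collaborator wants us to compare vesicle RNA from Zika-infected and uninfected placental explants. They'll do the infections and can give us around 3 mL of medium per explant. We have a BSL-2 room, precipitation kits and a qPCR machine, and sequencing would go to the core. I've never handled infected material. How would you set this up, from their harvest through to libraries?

I'd have the collaborator isolate and lyse the vesicles, so you receive only inactivated material. Zika is BSL-2 in many countries but higher in some, so get biosafety approval first, including the inactivation method. Anyone pregnant or planning conception should speak to occupational health.

- Aim for five or six placentas with paired mock and infected explants. Use serum-free or vesicle-depleted medium, wash off the inoculum, and record tissue weight, LDH release and titre.
- Harvest at a fixed time, around 48 to 72 hours. Clear at 300 g for 10 minutes, then 5,000 g for 1 hour at 4°C.
- Virions co-purify, wasting reads and possibly adding host RNA. For host profiling, add RNase A to 1 U/mL without detergent, then heat at 56°C for 1 hour, mocks included. Heat opens flavivirus particles to digestion, while surviving vesicles shield their RNA. Spin at 3,000 g for 15 minutes at 4°C.
- Precipitate the supernatant, reserving some vesicles for characterisation. Drain thoroughly, lyse directly in TRIzol and ship on dry ice.
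- Extract with a spike-in and a small RNA column, alongside a medium-only blank. Check miR-16, placental miR-517a and Zika RNA by qPCR.
- Request low-input small RNA libraries with UMIs, around 10 million reads each, in one batch, and analyse by donor.

Clearance is uncertain for Zika and some cargo may be lost, so first compare untreated, heated and fully treated pellets by plaque assay and those qPCRs. If it fails, concentrate unheated medium to 0.5 mL, run size exclusion (which retains virions) and lyse in three volumes of TRIzol LS.

Either way, describe the RNA as vesicle-enriched. If you must handle live medium, train with the collaborator and use a Class II cabinet and sealed buckets. Rehearse on uninfected medium first, pooling explants within each donor if 3 mL yields too little.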